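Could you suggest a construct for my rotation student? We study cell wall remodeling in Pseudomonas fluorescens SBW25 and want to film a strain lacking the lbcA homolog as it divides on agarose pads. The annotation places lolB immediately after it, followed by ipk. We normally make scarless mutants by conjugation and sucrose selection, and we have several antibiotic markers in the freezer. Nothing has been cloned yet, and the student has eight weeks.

I would start with a marked replacement, using aacC1 in the operon's direction, and keep the marker in the finished strain.

The reason is that lolB and ipk are expected to be essential. Even a scarless in-frame deletion can deprive them of an internal promoter or shorten the life of their transcript. Your student could spend the rotation screening wild-type colonies although lbcA itself is dispensable. At the matching P. aeruginosa locus, the workable allele is a forward-facing gentamicin cassette, whereas in-frame deletion and the reverse orientation are problematic. That evidence is qualitative, the promoter's role is unproven, and your species may differ, but it is the best guide available.

1. Confirm the gene order and locate the lolB start codon and ribosome-binding site. Design similar-sized arms that preserve both, even if they lie within lbcA.
2. Clone aacC1 with its own promoter between the arms, reading toward lolB. Check the actual sequence of your freezer stock for a trailing terminator, and do not use an omega cassette.
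3. Conjugate, select integrants and resolve them on sucrose containing gentamicin. The drug removes cells that return to wild type.
4. Test both junctions, the vector backbone and an internal lbcA fragment by PCR. Resistance alone proves little, because single crossovers have it too.
5. Skip any marker excision step, since growth may depend on the cassette's promoter.
6. Measure lolB and ipk RNA in mutant and parent by RT-qPCR. The cassette could shift expression in either direction.
7. Film the parent, the mutant and the mutant carrying only lbcA in trans. The neighbors also affect the envelope, so a division defect counts as an lbcA phenotype only if complementation corrects it.

If the replacement cannot be recovered, provide lolB and ipk at a second site and try again before concluding that the cells need lbcA.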